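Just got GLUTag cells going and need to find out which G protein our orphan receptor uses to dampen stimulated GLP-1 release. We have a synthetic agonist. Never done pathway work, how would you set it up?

I'd start with pertussis toxin, because Gi/o is the likeliest route for dampening secretion. If the toxin removes your agonist's effect, you have the family.

First establish a reliable inhibition. Seed Matrigel-coated 24-well plates and use them at 70 to 80% confluence. Wash twice, then incubate for two hours at 37°C in 250 µL HEPES-buffered saline containing 0.1% BSA, 10 mM glucose and a DPP-4 inhibitor. Stimulate with 10 µM each forskolin and IBMX, titrate the agonist from about 1 nM to 10 µM, and choose a dose giving roughly 80% of maximal inhibition. Spin the supernatants cold and freeze them for a total GLP-1 ELISA, testing dilutions before committing a whole plate.

Then compare untreated cells with cells given 100 to 200 ng/mL toxin for 18 hours. Each set needs basal, stimulated, stimulated plus agonist, and stimulated plus 100 nM somatostatin wells. Somatostatin checks that the toxin worked, without which a negative result means little. Match DMSO throughout, run triplicates on three passages, and calculate inhibition against each set's own stimulated control, since the toxin can shift secretion itself.

If the toxin relieves somatostatin's inhibition but leaves yours intact, test Gz, the toxin-resistant member of the Gi family. Use Gnaz siRNA for 48 to 72 hours and confirm knockdown by qPCR. Gq and Gs usually increase secretion, so they come later. To test Gq, pretreat with about 100 nM YM-254890 for 30 minutes and stimulate with 300 nM of the protein kinase C activator PMA, because YM itself suppresses forskolin/IBMX-stimulated secretion in GLUTag cells and can hide a rescue. Check that YM spares the response to PMA alone and that your agonist still inhibits it.

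A cAMP assay makes a cheaper supporting readout, but can miss inhibition acting directly on channels or exocytosis. BRET sensors such as TRUPATH in HEK293 cells are better for comparing individual subtypes, though they only show what the receptor can couple to.

Before investing heavily, confirm that the effect disappears with receptor knockdown, or is absent in empty vector cells if you transfect it. Synthetic orphan agonists often have other targets.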